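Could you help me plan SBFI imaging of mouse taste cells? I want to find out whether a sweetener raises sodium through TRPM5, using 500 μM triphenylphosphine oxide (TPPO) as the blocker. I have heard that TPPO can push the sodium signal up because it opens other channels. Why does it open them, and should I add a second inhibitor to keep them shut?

That dose does raise the signal in HGT-1 gastric cells, even though TRPM5 supports sodium entry there. Other channels are only a suspect, however, as is the solvent, and your taste cells might behave differently. Test solvent, sweetener, TPPO and TPPO plus sweetener together, at 500 μM and two lower doses, adding dye-free TPPO controls. If a dose expected to block leaves baseline and background steady, use it as supporting evidence. Otherwise, turn to verified knockdown or another readout. Skip the second inhibitor and spend your first session on these controls.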